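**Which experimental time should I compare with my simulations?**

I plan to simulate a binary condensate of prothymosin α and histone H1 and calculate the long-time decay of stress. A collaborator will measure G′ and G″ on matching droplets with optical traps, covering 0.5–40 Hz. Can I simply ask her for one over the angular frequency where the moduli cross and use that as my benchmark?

**Best answer:** Ask for both complete curves. Your long-time decay belongs to the slowest mode, and the crossing need not follow it. Certain reconstituted condensates show two times separated by a factor of five or more, with the inverse crossover nearer the short one. The fast mode only needs upwards of roughly a quarter of the slow mode's viscosity to cause this. A sound simulation could then appear too sluggish.

Fit the Burgers model, meaning two Maxwell components, using shared parameters in both expressions:

G′ = Σ ηᵢτᵢω²/[1 + (ωτᵢ)²] and G″ = Σ ηᵢω/[1 + (ωτᵢ)²].

Here ω is angular frequency, and each component has viscosity ηᵢ and time τᵢ. Trust the slow time τ₁ only if it survives removing the lowest couple of frequencies and 1/τ₁ lies within the measured ω range. Otherwise, request slower oscillations.

Whether τ₁ better captures actual molecular reconfiguration remains open, so analyze your simulated moduli identically. If a single component fits adequately, use the crossover. If two are clearly needed, benchmark against τ₁ with its uncertainty, and list the fast time and viscosity ratio beside it.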